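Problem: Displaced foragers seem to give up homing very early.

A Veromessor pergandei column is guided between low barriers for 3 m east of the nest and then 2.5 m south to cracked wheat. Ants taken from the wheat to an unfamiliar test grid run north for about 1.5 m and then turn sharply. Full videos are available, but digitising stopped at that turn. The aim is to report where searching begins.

The usual practice is to end the homeward run at the first sharp turn, but on this route that may throw away the second half of the run. Ants can switch to the next leg's direction with neither pheromone nor familiar views. A short run does not rule this out, as the switch can come at roughly 40–80% of the distance to the bend. The direction taken afterwards is what matters.

1. Survey both legs. Their inbound bearings here are north and west, each with a tolerance of ±arctan(half-width/length). Shift the route map so that the capture point lies on the release point, and mark the fictive bend and nest.

2. Digitise about five minutes per ant. Start a new segment at every turn greater than 60° maintained for 20 cm or more, and measure its heading from that spot.

3. Test first, second and later segments separately using Rayleigh's Z = nr², where n is the number of ants and r is the mean resultant length. Values above about 3 indicate direction at the 5% level. Scatter fits search, although a small sample can conceal a shared heading.

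4. Set each directed segment's 95% confidence interval against the bearings of the legs, bend, nest and release point. A westward second segment supports retracing, and a southward one suggests backtracking. List anything unmatched as unexplained.

5. Find each ant's nest bearing from her turning point with atan2(eastward offset, northward offset), and compare it with her heading in a paired circular test. After an early turn the nest lies north of west, which separates aiming home from following the leg.

6. If the trigger matters, add two treatments before displacement. Give ants from the wheat 20 seconds at the bend, and have others walk the first half of the outer leg twice. Switching only in the walkers implicates path-integration state.

Support comes from a few colonies of this species, so check yours. Where later footage is unusable, call the turn a reorientation of unknown function.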